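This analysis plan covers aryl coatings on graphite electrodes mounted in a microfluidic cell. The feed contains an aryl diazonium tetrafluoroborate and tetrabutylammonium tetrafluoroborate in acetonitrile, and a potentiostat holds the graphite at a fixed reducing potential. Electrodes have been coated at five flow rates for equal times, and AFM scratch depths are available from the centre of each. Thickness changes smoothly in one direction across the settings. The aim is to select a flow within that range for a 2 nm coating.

We will fit a monotonic curve of thickness against flow and interpolate to the target. A search for an intermediate maximum would be needed if iodide generated the radicals, because the resulting iodine can build up during long residence and consume them. Here the electrode reduces the diazonium directly and the feed contains no iodide, so that loss route is absent. Ordinary calibration is therefore appropriate. We will inspect the residuals, report a prediction interval at the selected flow, and confirm the setting on a fresh electrode coated for the same duration.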